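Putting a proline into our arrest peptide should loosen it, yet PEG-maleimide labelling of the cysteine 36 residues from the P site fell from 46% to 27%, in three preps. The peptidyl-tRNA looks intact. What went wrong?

Probably nothing went wrong, and the chain may well have loosened. At 36 residues the cysteine is probably outside the tunnel in both constructs. Labelling there plateaus at a level specific to each construct, and an extended chain can plateau lower than a compact one, possibly because structure outside the tunnel shields it. One position therefore can't tell you the conformation.

Scan single cysteines at about 20, 25, 30, 35, 40 and 45 residues in both. Divide by each construct's own plateau and find where labelling crosses one half. If the proline loosens the chain, that boundary will move closer to the P site.

The main alternative is a shifted stall. Pausing a few codons earlier could bury the cysteine while giving a similar peptidyl-tRNA band. Toeprint both constructs, or compare them on mRNAs truncated at the same codon.

Also label both after RNase and SDS treatment, where they should agree. If the mutant stays low, suspect oxidation or reductant carryover, and reduce and repellet before labelling.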